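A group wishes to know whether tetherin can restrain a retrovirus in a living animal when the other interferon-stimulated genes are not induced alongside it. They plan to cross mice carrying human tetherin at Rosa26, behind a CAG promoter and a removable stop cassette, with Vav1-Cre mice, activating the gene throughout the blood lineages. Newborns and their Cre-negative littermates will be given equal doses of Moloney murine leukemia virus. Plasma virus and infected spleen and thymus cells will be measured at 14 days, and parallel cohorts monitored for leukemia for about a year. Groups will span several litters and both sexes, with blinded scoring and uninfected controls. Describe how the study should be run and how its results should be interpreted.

Cre switches on tetherin in blood cells independently of interferon. CAG may exceed natural induced levels, but the question is whether tetherin can restrain the virus, so high expression is a valid test of sufficiency.

Confirm surface expression, check that other interferon-stimulated genes remain at baseline, and compare blood populations in uninfected mice. Inoculate littermates at the same age. Analyse day-14 viral loads allowing for litter and sex, and compare leukemia-free survival using predefined humane endpoints.

Unchanged loads would indicate no detectable restriction in these lineages. Lower viremia and fewer infected cells would show that tetherin, at the level expressed, restrains the virus without the wider interferon response, and delayed leukemia would show protection from disease.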